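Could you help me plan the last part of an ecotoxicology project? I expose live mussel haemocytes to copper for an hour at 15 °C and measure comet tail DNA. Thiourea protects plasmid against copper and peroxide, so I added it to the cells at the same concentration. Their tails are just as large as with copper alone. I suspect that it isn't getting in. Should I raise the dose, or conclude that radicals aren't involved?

Before doing either, find out what thiourea does to haemocytes without copper. Scavengers that protect plasmid can cause breaks in living cells, replacing the damage they prevent. Carboxy-PTIO alone, for instance, can give lymphocytes comet scores near 60%. That doesn't hold across all cells and assays, and it doesn't predict thiourea's behaviour, so test your own preparation.

1. Split one haemolymph pool among buffer, any solvent, thiourea alone and a positive control. Keep your usual concentration, embedding and hour at 15 °C.
2. If thiourea raises tail DNA beyond replicate variation, use less or incubate more briefly, and recheck plasmid protection. Choose another scavenger if nothing works.
3. Once the baseline is clean, run thiourea and vehicle at zero and several copper exposure times in three independent pools, avoiding saturated comets.
4. Plot the raw values. A slower rise means protection. Investigate uptake only if the curves coincide from zero onward.
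5. Confirm protection with an unrelated scavenger, particularly because thiourea also binds copper.

Your present data leave the radicals' role in haemocytes unresolved, with reagent damage a possible confounder.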